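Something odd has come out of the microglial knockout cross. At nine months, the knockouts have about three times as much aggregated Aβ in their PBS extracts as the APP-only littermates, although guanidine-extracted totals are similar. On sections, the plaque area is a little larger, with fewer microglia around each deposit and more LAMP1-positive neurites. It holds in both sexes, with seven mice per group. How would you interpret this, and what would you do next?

The likeliest explanation is that knockout microglia compact plaques poorly, leaving loose deposits that damage nearby neurites and shed more Aβ during homogenisation. That resembles TREM2 deficiency and fits the unchanged totals. The PBS result alone doesn't show more diffusible oligomers in vivo. Reduced clearance of soluble aggregates is also possible, and could hide in the totals because that pool is so small.

I would do the following, in order.

1. Co-stain existing sections with methoxy-X04 or thioflavin S, anti-Aβ, Iba1 and LAMP1. Poor compaction predicts a smaller dense core relative to each plaque's total area. Compare size-matched plaques blind, treating the mouse as the unit.
2. Spin the PBS extracts at 100,000 g for an hour and assay before and after. If the difference pellets, it probably reflects fibril fragments. If it persists, size it by gel filtration.
3. Compare gentle soaking of minced tissue with homogenisation. An excess seen only after homogenisation points to fragile plaques.
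4. Count microglia away from plaques to distinguish fewer cells overall from failed recruitment.

If the excess survives both soaking and ultracentrifugation, test clearance with an uptake assay and examine mice before plaques appear. For now, I would describe it as reduced microglial coverage with more neuritic dystrophy and more readily extractable Aβ.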